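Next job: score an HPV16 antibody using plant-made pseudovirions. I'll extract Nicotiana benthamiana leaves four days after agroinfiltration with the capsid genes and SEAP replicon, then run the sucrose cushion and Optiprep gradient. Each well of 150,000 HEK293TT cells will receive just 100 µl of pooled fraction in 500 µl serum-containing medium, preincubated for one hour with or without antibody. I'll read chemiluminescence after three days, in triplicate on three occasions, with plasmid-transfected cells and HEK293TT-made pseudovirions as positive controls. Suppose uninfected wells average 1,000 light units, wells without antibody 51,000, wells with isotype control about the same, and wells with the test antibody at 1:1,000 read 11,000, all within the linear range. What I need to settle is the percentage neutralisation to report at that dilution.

I need the fraction of infection-dependent signal that the antibody removes. Subtracting the uninfected background leaves 50,000 units without antibody and 10,000 with it, so one fifth remains. Before accepting that, I want to consider whether the plant preparation contributes anything that the uninfected wells miss.

My first thought is phosphatase carried in with the inoculum, either a plant enzyme or SEAP expressed in the leaf. That would create a floor that antibody cannot lower. However, soluble enzymes should largely be left behind by a cushion and density gradient, and the usual SEAP heating step and inhibitors suppress most other phosphatases. The antibody itself also shows that most of the signal depends on something it can block. An extra 1,000 units of background would only move the answer to about 82%, and it would take over 5,000 to reach 90%. I have no reason to expect that much, although assaying the fraction in cell-free medium would measure it.

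I also wonder about the gradient medium, since 100 µl is a substantial share of the well and brings in several percent iodixanol, as a rough estimate. Iodixanol is generally well tolerated, and the same amount goes into the wells with and without antibody, so any modest effect on the cells should cancel in the ratio. A signal about fifty times background shows that the assay is working well. The unchanged isotype wells also argue against a nonspecific effect of adding immunoglobulin.

I would report 80% neutralisation at 1:1,000, calculated as 100 × [1 − (11,000 − 1,000)/(51,000 − 1,000)]. I would calculate it separately for each occasion, give the mean and spread, and state whether the dilution refers to the preincubation mixture or the final well.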